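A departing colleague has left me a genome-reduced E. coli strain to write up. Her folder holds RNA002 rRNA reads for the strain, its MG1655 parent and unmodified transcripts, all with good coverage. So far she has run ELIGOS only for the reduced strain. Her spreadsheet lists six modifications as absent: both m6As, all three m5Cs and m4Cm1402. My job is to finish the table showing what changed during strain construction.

Before copying six losses into the table, I need to know which of these positions the parent shows under identical processing. I expect five to be missing there too, which would make them undetermined. The exception should be m6A2030, which wild type usually displays even though the chemically identical m6A1618 stays hidden. Labs disagree somewhat, so her parental reads must settle this. If A2030 appears only in the parent, I will enter it as a candidate reduction in RlmJ methylation, compare raw error rates across all three samples, and request site-specific confirmation.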